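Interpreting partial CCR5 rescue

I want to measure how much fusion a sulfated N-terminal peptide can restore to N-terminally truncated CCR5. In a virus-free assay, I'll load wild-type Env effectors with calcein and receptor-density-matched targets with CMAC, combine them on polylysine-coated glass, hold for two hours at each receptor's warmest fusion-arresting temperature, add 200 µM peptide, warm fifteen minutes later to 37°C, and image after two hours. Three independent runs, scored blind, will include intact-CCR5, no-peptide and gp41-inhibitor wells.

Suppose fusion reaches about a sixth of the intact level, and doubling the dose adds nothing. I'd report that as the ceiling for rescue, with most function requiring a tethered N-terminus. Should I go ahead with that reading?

Let's follow an Env trimer through this protocol. During the hold it binds CD4 and opens up. With intact CCR5, it can also engage coreceptor, so we have two hours to accumulate complexes that are ready to fuse on warming. With truncated CCR5, wild-type Env probably makes little productive coreceptor contact until the peptide arrives, which leaves only fifteen minutes for equivalent priming.

Would the two hours at 37°C let it catch up? Not necessarily. CD4-triggered Env can shed gp120 or otherwise inactivate, so once we warm the cells, slow assembly with a separate peptide and receptor competes with irreversible loss. Some Env may already have decayed during the hold, particularly if the truncated receptor's arresting temperature is higher. We could therefore get low rescue from the order of addition alone.

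The flat dose response suggests that peptide concentration isn't limiting, but more peptide cannot revive spent Env or speed a slow step after binding. We would see a plateau whether the limit came from the missing tether or from the schedule.

Other worries carry less weight. Matched receptor density deals with poor surface expression, no-peptide wells reveal residual receptor activity, and the gp41 inhibitor exposes nonspecific dye transfer. Polylysine could adsorb some of the anionic peptide, but serious depletion is unlikely at 200 µM, and doubling the dose should then have helped.

I wouldn't call one sixth the ceiling yet, because we risk attributing a timing limit to tethering. I'm fairly confident the confound is real, though unsure of its size. The one change is to add an arm with peptide present from cell mixing through the whole hold, alongside the late addition and with the same controls. If rescue rises, the original ceiling came from the protocol. If it stays near a sixth, we can more safely report that tethering matters for this Env and peptide.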